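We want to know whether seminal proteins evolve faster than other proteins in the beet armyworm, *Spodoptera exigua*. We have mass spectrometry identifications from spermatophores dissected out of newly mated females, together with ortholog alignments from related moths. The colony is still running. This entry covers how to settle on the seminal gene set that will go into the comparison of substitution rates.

Build the gene set from spermatophores that males finish outside the female. Dissected specimens have been bathed in her secretions, so their average rate may partly describe her genes. Rinsing may leave her proteins behind, and subtracting everything found in virgin females discards proteins that both sexes make.

1. **Pair virgins in the dark period and note when they couple.** The separation is timed from this moment.
2. **After five minutes, ease them apart and remove the female.** This is the decisive step. A male of this species goes on to complete his spermatophore without her.
3. **Keep him alive in a clean container until it is finished.** Completion time and success rate are not established, so use a few pilot pairs to learn when growth stops.
4. **Collect it with clean forceps and inspect it.** Compare the bulb, neck and filling with specimens dissected straight after natural matings. Reject partial or damaged ones, which may lack proteins.
5. **Snap-freeze after a short, fixed delay and extract with protease inhibitors.** Cleavage occurs even outside the female, which points to proteases that the male supplies.
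6. **Allow semi-tryptic peptides in the search.** Otherwise, you will miss peptides with one end cut by his enzymes.
7. **Compare the list with your dissected samples and with virgin tracts of both sexes.** Virgin accessory glands show proteins before transfer, while the female tracts help flag traces left by the brief coupling.
8. **Calculate rates for the genes supported by the external specimens.** Repeat with the proteins seen only in dissected specimens added, labeled as being of uncertain origin, to see whether the conclusion depends on them.

The purity of external spermatophores is inferred from how they form, and the protein evidence is limited to immunoblots of one protein. Complete step 7 before trusting the rates.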